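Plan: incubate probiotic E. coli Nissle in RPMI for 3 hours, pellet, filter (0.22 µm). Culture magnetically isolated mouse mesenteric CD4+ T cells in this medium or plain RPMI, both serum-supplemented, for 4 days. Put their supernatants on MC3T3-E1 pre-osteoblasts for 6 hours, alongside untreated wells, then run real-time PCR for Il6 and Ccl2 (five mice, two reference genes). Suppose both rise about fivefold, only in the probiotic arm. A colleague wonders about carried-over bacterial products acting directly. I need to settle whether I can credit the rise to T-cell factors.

I'll start with what gets through the filter. A 0.22 µm membrane removes the bacteria, but passes lipopolysaccharide (LPS), outer membrane vesicles, lipoproteins and flagellin, all of which Nissle sheds as it grows. That filtrate becomes the T-cell medium, and then, with no wash or medium change, it reaches the pre-osteoblasts. LPS is stable enough to survive four days at 37 °C, and T cells will clear little of it.

Could enough remain to matter? MC3T3-E1 cells respond to Toll-like receptor ligands, and Il6 and Ccl2 are classic direct targets, readily induced within six hours. Nanograms to tens of nanograms of LPS per millilitre can be enough, particularly with serum supplying LPS-binding protein and soluble CD14. As a rough estimate, an appreciable E. coli inoculum would release tens to hundreds of nanograms per millilitre or more, so modest dilution gives little protection. Carry-over could plausibly produce the whole fivefold rise.

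Do the controls help me? Neither the plain-RPMI supernatant nor the untreated wells contain Nissle products, so both explanations predict a rise only in the probiotic arm. I also see no anti-CD3/CD28 stimulation in the plan, and unstimulated CD4+ cells generally secrete little, which makes the direct route more likely still.

So you can't credit the rise to T-cell factors, and I would expect much of it to appear without any T cells. Incubate serum-supplemented Nissle medium and plain RPMI cell-free for the same four days, and apply them at the same dilution alongside both T-cell supernatants. A response above the cell-free Nissle control would suggest a T-cell contribution, although ordinary T-cell products could simply be synergising with LPS. To show that the probiotic changes what T cells secrete, expose them, wash thoroughly, collect supernatant in fresh medium and check it for residual endotoxin. Polymyxin B alone would not settle this, because it leaves flagellin and lipoproteins active.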